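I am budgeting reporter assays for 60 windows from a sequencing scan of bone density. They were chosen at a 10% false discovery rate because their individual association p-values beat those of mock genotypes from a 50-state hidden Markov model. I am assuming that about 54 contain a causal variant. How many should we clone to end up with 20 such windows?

Your budget depends on a 90% yield that may be optimistic. With marginal p-values, hidden Markov knockoffs can admit excess false windows, whether variants are rare or common. Before ordering, reselect using sequential regression knockoffs: fit each dosage on nearby variants outside its linkage cluster and their knockoffs so far, and add permuted residuals. Test that generator with your actual score on hundreds of traits simulated from your genotypes. If the mean share of selections without a causal variant is f, budget roughly 20/(1 − f) clones, plus allowance for assay failures.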